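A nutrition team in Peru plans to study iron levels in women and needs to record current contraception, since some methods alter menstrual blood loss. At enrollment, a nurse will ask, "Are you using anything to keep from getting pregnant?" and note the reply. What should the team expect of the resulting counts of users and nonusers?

**1. Would fuller questioning give the same counts?**

It might not. Among women at selected sites in DRC, Ghana, Kenya and Nigeria, describing and asking about each method after an open question usually raises reported modern use by a few points. Implant and injectable reports can roughly double. Results differ across labs and may not carry over to Peru, so the team should pilot these prompts with everyone, including apparent nonusers, and store the answers separately.

**2. Would the additional users be real?**

They could be women whose use was missed, or women agreeing with the nurse or recalling past use. With consent, the team should check implant and injectable reports against clinic records. Similar confirmation for prompt-only and volunteered reports points to real use of those methods. Much lower confirmation suggests overreporting.

**3. Would modern or traditional methods gain more?**

That can depend on the counting. A woman reporting injections and withdrawal is only a modern user under most-effective-method coding, but appears in both groups under any-use coding. The team should report both, with spontaneous and prompted counts side by side, and keep the prompts if the gain survives checking.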